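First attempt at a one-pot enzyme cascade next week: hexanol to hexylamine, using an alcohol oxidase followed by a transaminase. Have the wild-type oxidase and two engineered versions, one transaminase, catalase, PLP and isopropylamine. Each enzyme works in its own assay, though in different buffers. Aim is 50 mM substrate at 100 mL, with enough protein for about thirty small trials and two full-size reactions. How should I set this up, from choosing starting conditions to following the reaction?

Start with 0.5 mL reactions containing 10 mM hexanol, 100 mM potassium phosphate at pH 8, 200 mM isopropylamine, 0.5 mM PLP and about 1,000 U/mL catalase. Try 0.2 mg/mL oxidase and 2 mg/mL transaminase, adjusting to give severalfold more transaminase activity, since accumulating hexanal damages enzymes and can be oxidized to hexanoic acid. Adjust the isopropylamine stock to pH 8 with HCl beforehand, or it will overwhelm the buffer. Add oxidase last and shake at 25 to 30 °C, away from light, in 10 to 20 mL glass vials with PTFE-lined caps, which hold enough oxygen while limiting evaporation.

Spend nine trials comparing the three oxidases at pH 7, 7.5 and 8 in the complete mixture, judging by amine formed. Use six on enzyme ratio and loading, then six on 25 and 50 mM hexanol with 5, 10 and 20 donor equivalents. Hexanal overload may not show at 10 mM, so add one 50 mM trial with less oxidase, or with a slower version that gave comparable amine. Keep the rest for repeats and controls lacking each enzyme. Hexanol is near its solubility limit at 50 mM, so dose each vial individually, using up to 5% DMSO if needed.

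Sample at 0, 1, 4 and 24 hours and follow hexanol, hexanal and hexylamine by GC with standards and an internal standard. Bring aliquots above pH 12 before extracting into MTBE, or the amine stays in the water. Hexanal can appear as imines, and hexanoic acid needs a separate acidified extract. Accumulating aldehyde or acid calls for less oxidase or more transaminase. Untouched hexanol points to oxygen shortage or inactive oxidase, while a plateau that fresh enzymes and air cannot shift suggests you need more donor or acetone removal. Before raising the oxidase to clear leftover hexanol, check the early samples for a hexanal spike that could have damaged the enzymes.

Run the first 100 mL reaction in a closed 2 L baffled flask, airing it at each sampling. It needs about 60 mL of oxygen, equivalent to 300 mL of air, and sparging would strip hexanal. Save the second reaction for corrections. If 50 mM stalls in the vials, feed hexanol in five 10 mM portions as it disappears.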